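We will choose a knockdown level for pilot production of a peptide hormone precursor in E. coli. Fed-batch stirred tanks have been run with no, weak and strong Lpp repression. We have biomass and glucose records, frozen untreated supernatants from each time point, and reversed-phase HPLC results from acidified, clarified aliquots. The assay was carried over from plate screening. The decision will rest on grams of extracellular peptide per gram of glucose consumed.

Yields will be calculated from gel titers until HPLC is verified for each condition. Strong repression promotes outer membrane vesicles that probably shield peptide from acid extraction. HPLC could therefore score a productive condition near zero and reverse our choice. Neither plate performance nor recovery of free spiked peptide excludes this.

We will heat untreated supernatants in SDS sample buffer and run dilutions on Tricine gels, each with purified standards and a preinduction sample. Intact Coomassie-stained bands within the linear range will be quantified. Micrograms in the band divided by microliters of original supernatant loaded gives g/L.

Yield will equal that titer multiplied by the broth's liquid fraction and total volume, divided by grams of glucose consumed. Conditions whose yields differ by less than replicate error will be treated as tied.

The existing HPLC values will be admitted only for conditions where they match the gel in early, middle and late samples. Because gel titer includes any enclosed peptide, we will check purification recovery from the preferred condition before committing to the pilot run.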